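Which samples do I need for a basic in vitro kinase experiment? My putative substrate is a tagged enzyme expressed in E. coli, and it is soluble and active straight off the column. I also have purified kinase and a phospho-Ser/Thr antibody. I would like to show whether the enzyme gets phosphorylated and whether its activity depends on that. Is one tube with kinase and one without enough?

Those two tubes only tell you what your kinase adds to whatever is already there. Even a protein with no kinase domain may leave E. coli phosphorylated by host kinases. That can raise the blot background, block target sites and make a phosphorylation-dependent enzyme look constitutively active.

Prepare four samples instead. Leave the first as purified. Give the second lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, titrated until the signal bottoms out, then repurify it. Handle the third identically without phosphatase. For the fourth, incubate some of the second with kinase and ATP for an hour at 30°C, beside a kinase-dead control.

For each, measure the ratio of phospho-signal to tag signal and the activity per amount of enzyme. If phosphatase lowers both and kinase brings them back, the modification probably supports activity. If the phosphate demonstrably goes and activity stays, your assay does not require it.

It is unclear how common host phosphorylation is. An intact mass showing unmodified protein would let you skip the pretreatment.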